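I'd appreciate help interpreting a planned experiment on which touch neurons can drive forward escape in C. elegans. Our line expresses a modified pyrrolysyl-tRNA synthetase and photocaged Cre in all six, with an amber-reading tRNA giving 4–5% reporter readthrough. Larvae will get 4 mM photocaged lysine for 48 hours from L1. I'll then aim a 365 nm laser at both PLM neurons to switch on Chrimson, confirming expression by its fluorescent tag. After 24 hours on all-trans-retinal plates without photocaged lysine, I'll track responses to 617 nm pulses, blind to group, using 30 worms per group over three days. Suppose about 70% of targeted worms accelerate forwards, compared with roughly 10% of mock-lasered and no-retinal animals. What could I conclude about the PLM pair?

Your suppression machinery could extend some native proteins ending in amber codons, so it is worth asking whether it, or Cre, leaves the touch neurons abnormal. But 4–5% reporter readthrough is modest, most worm genes end in other stop codons, and the amino acid is withdrawn a day before testing. Your controls carry the same machinery, and the lasered no-retinal group also has active Cre. Damage would most plausibly weaken the response. To mislead you, it would have to create a retinal-dependent forward response that healthy PLMs cannot produce, which is very unlikely given their established role in posterior touch.

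Stray uncaging could also switch on Chrimson in other touch neurons. However, the PLM cell bodies sit in the tail, far from the other four, and the tag lets you see which cells express it. The mock-lasered animals responding no more than the no-retinal ones also argues against meaningful leak, while the latter control for laser exposure and the red light itself.

You could conclude that optogenetic activation of the PLM pair is sufficient to drive forward acceleration, without directly stimulating the other touch neurons. The roughly 10% is likely background acceleration, and the nonresponders may reflect variable expression or behavioural state. This would not establish that PLMs are necessary for escape, that either one alone suffices, or that the other touch neurons cannot also drive forward movement.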